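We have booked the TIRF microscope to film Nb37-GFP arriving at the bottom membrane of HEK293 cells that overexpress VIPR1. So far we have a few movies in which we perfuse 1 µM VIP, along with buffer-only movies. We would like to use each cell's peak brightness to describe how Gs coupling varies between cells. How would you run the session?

Bathe the cells in 1 µM YM-254890 for 30 minutes at 37°C, and include it in every perfusate. It blocks Gq/11, which VIPR1 also activates and which adds a short burst of Nb37 recruitment, so untreated peaks could vary for reasons unrelated to Gs. Divide each cell's fluorescence by its baseline, subtract the mean normalized trace of inhibitor-treated cells given buffer, and score what remains as Gs. This behavior is known from luciferase assays, so film parallel dishes in 0.1% DMSO to see how much it matters under TIRF.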